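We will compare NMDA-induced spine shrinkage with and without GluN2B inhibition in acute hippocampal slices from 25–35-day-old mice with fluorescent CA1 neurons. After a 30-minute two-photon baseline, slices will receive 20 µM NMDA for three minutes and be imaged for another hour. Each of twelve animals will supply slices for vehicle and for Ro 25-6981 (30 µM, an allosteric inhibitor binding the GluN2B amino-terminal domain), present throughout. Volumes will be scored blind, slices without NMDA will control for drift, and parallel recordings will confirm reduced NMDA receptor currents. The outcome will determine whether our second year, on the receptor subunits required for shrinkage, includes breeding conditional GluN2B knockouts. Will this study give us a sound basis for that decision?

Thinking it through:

Bleaching, focal drift and declining slice health can all make spines appear smaller, but your slices without NMDA cover those, while blind scoring and pairing within twelve animals make the comparison credible. Drug concentration is more of a concern. At 30 µM, Ro 25-6981 is well above what selective GluN2B inhibition requires, so a loss of shrinkage could involve other targets. That alone would not derail your decision, because a knockout would be a sensible next test.

The harder case is shrinkage that persists. Poor drug penetration could explain it, although your recordings would largely exclude that. What they would confirm, however, is reduced ion flow. Ro 25-6981 binds the amino-terminal domain and lowers channel opening, while leaving agonist able to bind and the cytoplasmic tail in place. NMDA receptors can drive spine shrinkage without ion flow, through agonist-induced conformational changes relayed to intracellular partners. GluN2B could therefore be essential as a signalling protein while the drug reduces currents and leaves shrinkage untouched. A knockout removes the whole subunit, including its tail, and could give the opposite answer.

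In addition, many CA1 receptors at this age contain both GluN2A and GluN2B, and this class of drug inhibits them only partially. Unchanged shrinkage would thus fit GluN2B being dispensable, acting without ion flow, or acting within mixed receptors. You would breed the mice if the drug blocked shrinkage, yet have no good reason to cancel if it did not.

I am therefore fairly confident that this study cannot soundly settle the breeding decision, the main risk being a false negative that makes you abandon a required subunit. Base the decision on a small test that removes the protein, such as sparse viral CRISPR disruption of GluN2B in CA1, with its loss verified and the same imaging protocol. Until you have that result, keep the conditional knockouts in your second-year plan.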